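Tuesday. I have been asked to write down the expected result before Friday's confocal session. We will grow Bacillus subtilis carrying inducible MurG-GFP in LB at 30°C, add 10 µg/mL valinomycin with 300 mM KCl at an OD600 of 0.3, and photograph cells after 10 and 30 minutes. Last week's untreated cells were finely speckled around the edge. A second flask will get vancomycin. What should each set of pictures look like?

My first thought was that losing the potential would release MurG, but I need to ask two separate questions. Does MurG need the potential to bind? Apparently it does not, unlike MinD and MreB. What happens to the fluid domains it occupies? Depolarization clusters MreB, which is thought to collect some of them into patches and leave others alone.

I therefore predict that valinomycin will leave MurG on the membrane, in large foci alongside small ones, with fewer small ones by 30 minutes. Vancomycin should also give large foci, but the speckles should vanish. Cytosolic signal would be more like nisin. I will score those three features separately in phase-dense cells, against a KCl-only control, and expose for the faint speckles.

The explanation is inferred, and MurG has also been described as insensitive to depolarization, so I will check whether DiIC12 clusters similarly. Any claim about mechanism will rest on DiSC3(5) plus GFP-MinD for the potential, and on whether unclustered, membrane-bound GFP-MreB moves between frames 30 seconds apart.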